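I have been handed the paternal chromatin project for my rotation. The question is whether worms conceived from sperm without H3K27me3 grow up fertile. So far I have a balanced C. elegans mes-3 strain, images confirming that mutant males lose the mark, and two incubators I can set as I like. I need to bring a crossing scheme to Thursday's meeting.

Ordinarily I would block selfing with fog-2 and work at 20 °C, but that could hide the sterility, which reportedly needs mes-3/+ mothers that are also homozygous for fem-2(ts). I will therefore shift mes-3/hT2-GFP; fem-2(ts) L4s to 24 °C and take their feminized GFP-positive daughters. I will mate these to mes-3 homozygous males or heterozygous control brothers, rearing both broods at 15 °C. Unmarked sperm should leave even heterozygotes mostly sterile, so fertile broods would make me question mothers and temperature before zygotic rescue. Evidence for the requirement is thin, so I can test fog-2 alongside.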